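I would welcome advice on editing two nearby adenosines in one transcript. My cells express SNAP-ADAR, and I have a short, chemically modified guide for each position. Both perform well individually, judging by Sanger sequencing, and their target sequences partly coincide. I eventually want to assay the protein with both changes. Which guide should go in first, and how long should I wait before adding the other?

Add them at the same time, in the same mix. An order of delivery would matter if one guide sat on the RNA and kept the other away. The modifications make a guide durable, but its stay on the target seems to be short. Once it has gone, the edited base remains and the sequence is available again. For the same reason, I would not yet build one guide for both sites.

If your editor is inducible, switch it on a day early and maintain induction. Use each guide at the dose you validated. If you need a starting point for a 96-well plate, reverse-transfect 50,000 cells with 2 pmol of each in 150 µL, about 13 nM apiece. Keep the total modest, since guides tie up the enzyme covalently. With guides that recruit two enzymes, free editor may run out at around 5 pmol per well, depending on expression.

On the same plate, test each guide with its neighbor replaced by an equal amount of a non-overlapping guide that still recruits the enzyme. This check matters because the direct evidence is slim, and much tighter-binding chemistries could behave differently. Mop up remaining guides with complementary DNA before reverse transcription, and score each position from its peak heights as G/(A+G).

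Similar yields mean you can keep the mixture. Poorer editing with any companion points to enzyme supply or delivery, so adjust the dose. Poorer editing with only the overlapping companion is the one outcome that makes staggering or redesign worth your time.

For the protein assay, repeat the combined transfection at 48 hours and stimulate or assay at about 72 hours. Old protein needs time to disappear, while editing wanes after roughly three days in fast-dividing cells. Adapt this single-guide timetable to your protein. Finally, sequence individual amplicons if you need the doubly edited fraction, because bulk traces cannot show which edits share a molecule.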